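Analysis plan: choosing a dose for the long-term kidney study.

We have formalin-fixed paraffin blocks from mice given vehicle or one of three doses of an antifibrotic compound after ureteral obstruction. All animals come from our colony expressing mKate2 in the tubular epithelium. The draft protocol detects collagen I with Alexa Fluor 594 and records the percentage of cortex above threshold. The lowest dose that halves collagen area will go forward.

Dose selection requires moving collagen to Alexa Fluor 647. Native mKate2 can stay fluorescent through fixation, embedding and dewaxing, so tubules would count as collagen under Texas Red filters. A dose that preserves tubules could then look ineffective.

Because evidence for survival is qualitative and comes from airway, we will first image dewaxed, DAPI-only kidney sections beside treatment-matched reporter-negative sections at identical settings. Extra tubular signal will indicate surviving reporter. Doses will be compared only once reporter-only sections give almost no area at the collagen channel's threshold.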